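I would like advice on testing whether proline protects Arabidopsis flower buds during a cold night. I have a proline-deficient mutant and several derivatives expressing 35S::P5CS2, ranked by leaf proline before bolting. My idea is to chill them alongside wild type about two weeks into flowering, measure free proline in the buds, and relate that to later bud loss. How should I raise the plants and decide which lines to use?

Most people would avoid every other stress and throw out any line whose expression faded. That can leave no useful plants, because 35S-driven P5CS may be silenced around flowering even in lines with excellent leaf readings. Keeping those lines on plain water is no better, since buds with mutant proline levels cannot reveal protection.

Retain your lines and supply 100 mM NaCl (5.84 g per liter) at two waterings each week, from flowering onset to the end of the experiment. Floral proline can then recover to around the normal unstressed level.

Raise all three genotypes with and without salt, and include unchilled plants of each. Salt induces native P5CS1 and may itself change cold tolerance, so the decisive contrast is between salted transgenics and salted untransformed mutants.

Before chilling, assay at least three inflorescence samples per group. Use lines that clearly outstrip the salted mutant and come near unstressed wild type. This check matters because the regime has support from just one group. Score buds that developed under treatment, and cut the dose if salt alone damages wild-type pollen.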